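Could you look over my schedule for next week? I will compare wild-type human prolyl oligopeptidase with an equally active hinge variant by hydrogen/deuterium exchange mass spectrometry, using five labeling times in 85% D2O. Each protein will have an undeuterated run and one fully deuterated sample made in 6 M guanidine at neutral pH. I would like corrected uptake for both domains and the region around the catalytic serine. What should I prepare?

Make each protein's fully deuterated sample twice, once with an active-site inhibitor and once with solvent alone. This enzyme loses certain proline- and alanine-containing peptides in neutral 6 M guanidine, leaving them with no correction value. The evidence is a passing report that gives no size for the loss.

KYP-2047 is a workable inhibitor. Try adding it before the denaturant, and judge the dose by which peptides return, since neither dose nor recovery is established. Incubate all four tubes with reductant in 6 M deuterated guanidine, pD 7.4, at 85% deuterium for 3 hours at 25 °C. Quench and run them like your samples, then compare each with its undeuterated run.

Where the solvent tube is complete, use it. Where the inhibitor brings peptides back, use its masses for those. Read the catalytic serine peptide from the solvent tube if present, because it goes undetected after labeling with a covalent inhibitor and may do so here. If both tubes lack a peptide, check inhibition and preparation, and compare the two proteins there using uncorrected uptake.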